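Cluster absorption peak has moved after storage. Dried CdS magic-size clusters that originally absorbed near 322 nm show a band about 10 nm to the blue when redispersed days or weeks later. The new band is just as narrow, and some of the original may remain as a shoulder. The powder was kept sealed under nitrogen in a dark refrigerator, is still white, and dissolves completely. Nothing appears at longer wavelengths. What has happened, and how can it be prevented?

The clusters have most likely isomerized. CdS magic-size clusters can switch between two structures of essentially the same composition, absorbing near 322 and 311 nm. A narrow new band with a leftover shoulder fits this well, whereas etching would usually give broadening or a gradual drift.

The probable trigger is the refrigerator. Cold favors the 311 nm form and warmth the 322 nm form, even in dry powder. This doesn't hold in every lab, so compare sealed portions kept cold, at room temperature and near 50 °C for a week or two.

Alcohol left from washing, or moisture, also favors the bluer form, and sealing under nitrogen removes neither. Opening a cold vial also lets water condense on the powder. Wet redispersion solvent could do the same, so compare spectra in your usual solvent and a freshly dried one, immediately after dissolving.

To confirm isomerization, warm a few milligrams under vacuum at 50 to 60 °C, checking over hours to days by redissolving in dry toluene or hexane. Recovery of the 322 nm band supports isomerization and gives you a way to rescue the batch. If little changes, try gently warming a solution in dry solvent, stopping if absorption appears further to the red, which signals growth.

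For future batches, precipitate with a dry aprotic antisolvent such as acetone or ethyl acetate, dry quickly under vacuum, and store single-use portions in a glovebox at whichever temperature preserved the peak. Even room temperature may allow conversion, so use them promptly. Let vials reach room temperature before opening, and take a quick spectrum before any important measurement.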